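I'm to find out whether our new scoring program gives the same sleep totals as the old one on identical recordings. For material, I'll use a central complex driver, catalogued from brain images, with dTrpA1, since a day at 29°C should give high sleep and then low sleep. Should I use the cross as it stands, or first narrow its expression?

I'd be trusting one label to pick out one cell type, and labels often take in cells that nobody surveyed. In fly embryos, the marker Eagle picks up an extra stem cell in the thorax, which is easily mistaken for its neighbour. With sleep drivers, brain neurons can cause the rise while the later dip probably comes from the ventral nerve cord. A claim of homeostasis would therefore need tsh-Gal80 and a separate test of each phase.

But the harm comes only when I assign an effect to particular cells. Cord neurons may well contribute here, and both programs will still read the same files. I'll use the existing cross, record baseline, activation and recovery, and compare the two sets of totals fly by fly.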